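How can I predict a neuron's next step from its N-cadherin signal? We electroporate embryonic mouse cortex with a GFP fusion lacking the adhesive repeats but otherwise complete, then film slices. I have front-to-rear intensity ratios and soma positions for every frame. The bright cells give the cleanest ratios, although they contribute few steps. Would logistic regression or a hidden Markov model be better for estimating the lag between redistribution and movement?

Best answer: Change the reporter before fitting either. Yours keeps the catenin-binding tail and so resembles a dominant negative, which could be suppressing the steps you want to predict. Overexpressing intact cadherin can block movement too.

Starting from full-length cDNA, remove only EC2–EC4 from the ectodomain, then swap the tail for GFP, sparing the charged residues beside the membrane. This version should accompany native cadherin without competing for catenins.

It has little validation, and that comes from zebrafish. Verify association with full-length cadherin and normal stepping in bright neurons, then estimate your lag from new movies.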